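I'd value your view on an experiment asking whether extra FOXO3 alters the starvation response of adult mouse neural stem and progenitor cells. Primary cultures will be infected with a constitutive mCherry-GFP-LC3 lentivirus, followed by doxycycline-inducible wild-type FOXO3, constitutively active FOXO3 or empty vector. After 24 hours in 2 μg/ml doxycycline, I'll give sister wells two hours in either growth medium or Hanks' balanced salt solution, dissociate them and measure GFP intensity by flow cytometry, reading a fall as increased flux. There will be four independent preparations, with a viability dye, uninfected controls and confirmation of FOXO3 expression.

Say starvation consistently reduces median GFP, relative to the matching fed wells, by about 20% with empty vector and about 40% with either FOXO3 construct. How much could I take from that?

The flow assay for GFP-LC3 loss was established in stable cell lines. It assumes that reporter supply is comparable between paired wells, that cells stay intact, and that GFP disappears mainly through delivery to acidic lysosomes. Cultured neural progenitors have functional autophagy and lysosomes, and comparing sister wells cancels differences in infection, cell size and starting expression.

These cells do depend on growth factors, and FOXO3 can promote apoptosis, so leakage or selective loss could lower the median. Two hours is short, however, and the viability dye excludes leaky cells. Doubling the fall through selection would require substantial loss of specifically bright cells, which is unlikely.

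Starvation also suppresses translation, and FOXO3 might alter reporter synthesis. LC3 reporter is otherwise fairly long-lived, so stopping synthesis for two hours cannot by itself remove 40% of it. The protein must be degraded or quenched. If FOXO3 has already accelerated turnover in fed cells, though, part of the larger fall could reflect that faster rate continuing during starvation.

The result would reasonably show that extra FOXO3 increases starvation-associated LC3 reporter loss, most likely through greater autophagic flux. It would not establish an exact doubling of flux or a change confined to starvation, so the fed intensities should also be reported. Similar effects from both constructs are plausible because growth factor withdrawal activates wild-type FOXO3. The GFP-to-mCherry ratio and a bafilomycin condition would confirm the lysosomal route, and loss of function would be needed to show that endogenous FOXO3 is required.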